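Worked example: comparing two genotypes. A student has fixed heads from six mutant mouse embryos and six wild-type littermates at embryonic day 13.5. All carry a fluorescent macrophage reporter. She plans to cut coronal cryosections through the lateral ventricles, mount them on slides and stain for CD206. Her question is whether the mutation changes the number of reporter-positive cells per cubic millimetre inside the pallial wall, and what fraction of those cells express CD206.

Before choosing a preparation, ask what holds the cells in place. Macrophages sitting on the ventricular surface face fluid and have no tissue around them. They detach and shift even in slide-mounted cryosections, so counting them calls for thick slices re-embedded in agarose before staining. This student's cells, however, lie inside the wall, where the surrounding tissue holds them. Her cryosections are suitable, and she should proceed as planned.

1. Cryoprotect the fixed heads in 30% sucrose until they sink, then freeze them in embedding medium in a consistent orientation.
2. Cut coronal sections about 16 µm thick onto adhesive slides. Sample at regular intervals from a random start, covering the same anatomical range in each embryo.
3. Block and permeabilize, incubate with CD206 antibody overnight at 4°C, and wash. Apply the secondary antibody and a nuclear stain, wash again and mount. Process both genotypes together, including a control without primary antibody.
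4. Code the slides to hide genotype, and collect confocal stacks with constant settings.
5. Outline the wall, excluding the meninges and the lumen. Anything resting on the luminal face lies outside this outline.
6. Count reporter-positive cells whose nuclei first come into focus within a defined depth of the stack, which avoids overcounting cut cells. Score each for CD206.
7. Divide the total count by the sampled volume, which is outlined area multiplied by counting depth, summed over sections. Allow for any shrinkage in section thickness. Divide the CD206-positive count by the total count to obtain the fraction.
8. Compare genotypes using one value per embryo for each measure, taking litter into account.

An extra agarose covering would add work without improving these measurements. She would need it only if her question expanded to include cells on the ventricular surface.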